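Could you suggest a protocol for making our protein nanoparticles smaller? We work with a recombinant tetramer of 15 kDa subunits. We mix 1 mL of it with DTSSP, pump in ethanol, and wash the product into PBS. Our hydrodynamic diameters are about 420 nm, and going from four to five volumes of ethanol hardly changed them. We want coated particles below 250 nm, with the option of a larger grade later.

The change most likely to help is to form the particles first and crosslink them afterward in buffer. DTSSP that is present as the ethanol goes in can increase diameter with dose. The presumed reason, which has not been tested, is that it makes passing contacts between crowded clusters permanent. Ethanol ratio tends to be a much weaker control.

1. Make 1 mL of tetramer at about 3 mg/mL in PBS, leaving out DTSSP.
2. Pump in 4 mL of absolute ethanol at 1 mL/min, at room temperature and 600 rpm.
3. Centrifuge for 15 minutes at 15,000 × g and remove the supernatant.
4. Sonicate the pellet into 1 mL of amine-free buffer containing about 3 mg/mL of your coating protein. Omit that protein for bare cores.
5. Bring DTSSP to 5 mM and stir at 4 °C for one hour, fixing core and coat together.
6. Add Tris, pH 7.4, to 30 mM and wait 15 minutes.
7. Centrifuge for 30 minutes at 20,000 × g and 4 °C, and sonicate into fresh buffer.

Roughly 200 nm is a reasonable expectation, with coated particles a little larger than bare ones, though your protein may differ. Size replicate batches beside your old preparation in the same buffer, and look for clumps by electron microscopy. Check that a reducing gel returns monomers. Also measure recovery, because cores can redissolve at step 4. If that happens, restore only as much early DTSSP as they need to survive.

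For the larger grade, keep ethanol at 4:1 and deliberately titrate DTSSP into step 1. Molar excess per subunit is mM DTSSP times subunit kDa, divided by mg/mL protein, so each 1 mM gives you a fivefold excess. There is no established conversion from dose to diameter, so build your own curve, starting from zero.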